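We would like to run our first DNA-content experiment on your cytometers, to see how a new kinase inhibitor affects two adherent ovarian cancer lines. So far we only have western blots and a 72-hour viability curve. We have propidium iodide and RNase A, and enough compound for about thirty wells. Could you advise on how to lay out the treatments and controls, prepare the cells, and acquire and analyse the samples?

I'd start with three doses at 24 hours, before cell death obscures any arrest.

1. Treat each line at 0.3, 1 and 3 times its IC50, adding a 48-hour well at the IC50. Three independent repeats use 24 wells, leaving six spare.
2. Include matched DMSO at both times, unstained cells and a G2/M control (100 ng/mL nocodazole, 16 hours).
3. Seed about 150,000 cells per well in six-well plates the day before, aiming to harvest below 80% confluence.
4. Pool floating and trypsinised cells, wash, and resuspend thoroughly in 0.3 mL PBS. Add 0.7 mL cold ethanol dropwise while vortexing, then keep at −20°C for two hours or overnight.
5. Wash twice, spinning at 800 g because fixed cells pellet poorly. Stain equal cell numbers in 50 µg/mL propidium iodide and 100 µg/mL RNase A for 30 minutes in the dark, then filter.
6. Acquire slowly on a linear scale, with G1 at a quarter of the axis. Gate singlets on PI area against width and collect 20,000.
7. Fit each line with the same model throughout, aiming for a G1 CV below 6%. Report sub-G1 and greater-than-4N events separately.

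Practise on untreated cells first. If 4N cells accumulate, add phospho-histone H3 to distinguish G2 from mitosis. If S phase changes, add an EdU pulse.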